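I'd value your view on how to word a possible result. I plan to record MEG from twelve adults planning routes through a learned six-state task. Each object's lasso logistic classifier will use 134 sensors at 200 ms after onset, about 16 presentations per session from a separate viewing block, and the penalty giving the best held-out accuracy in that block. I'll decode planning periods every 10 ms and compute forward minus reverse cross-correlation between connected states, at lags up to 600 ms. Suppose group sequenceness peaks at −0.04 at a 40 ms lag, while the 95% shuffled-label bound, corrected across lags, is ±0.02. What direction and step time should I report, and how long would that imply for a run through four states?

Let's trace the signal. Seeing an object produces a sensor pattern at 200 ms, and the lasso keeps the parts that best identify it. Could choosing the penalty manufacture a sequence? It could if we picked whichever penalty maximised sequenceness. Here we choose it by held-out accuracy in a separate viewing block, so planning data never enter the choice. With only about 16 presentations, some signal gets left behind, but that mainly costs sensitivity.

Next we turn planning activity into six decoded time courses. One object's pattern can leak into another's classifier, and all six can share slow fluctuations. Those contributions are largely symmetric in time, so subtracting reverse from forward removes most of them. Any remainder would need to follow the task's connections consistently across people and beat the shuffled labels. Nothing here suggests that, and our peak is twice a bound already corrected for searching across lags.

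Finally we read the sign and lag. Negative means reverse ordering exceeds forward ordering, although the subtraction hides any activity common to both directions. The 200 ms training time applies to every state, so it adds nothing to the interval between them.

We should report significant reverse sequenceness, with a state-to-state lag of about 40 ms, sampled at 10 ms resolution. Four states contain three transitions, so a run would take about 120 ms from the first reactivation to the fourth. We should word that duration as implied, since the analysis measures pairwise transitions.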